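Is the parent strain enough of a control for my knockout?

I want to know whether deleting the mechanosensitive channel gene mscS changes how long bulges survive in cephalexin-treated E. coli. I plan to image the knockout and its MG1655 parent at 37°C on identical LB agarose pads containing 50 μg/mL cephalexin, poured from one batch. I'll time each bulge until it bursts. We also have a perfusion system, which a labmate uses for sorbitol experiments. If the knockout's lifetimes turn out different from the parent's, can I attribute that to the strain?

Yes. The parent on a pad is the right control, because both strains share the platform and the handling.

The time to worry about a pad baseline is when the test condition is perfused. For MG1655 in LB with this cephalexin concentration at 37°C, bulges last longer on average in a perfusion device than on pads, without any protective additive. That is probably because flow detaches some of them, and these can remain intact without growing. Your labmate therefore needs a channel with the same flow, antibiotic and medium switch but no sorbitol, or the device's contribution would be counted as protection.

Both of your strains will be on pads, so there is no device effect to mistake for an effect of the deletion. You can proceed in the ordinary way.

1. Grow the knockout and parent side by side in LB to the same growth stage.
2. Spot them onto pads from your single batch, keeping the handling and the time before imaging alike.
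3. Film both at 37°C with the same frame interval. Bulging starts roughly an hour after cephalexin is added, and bulges on pads normally last about three minutes, so take frames often enough to resolve that short event.
4. For each bulge, record the frame in which it appears and the frame in which it ruptures. The interval between them is its lifetime. Apply the same rules to both strains.
5. Repeat with independent cultures, including the parent every time.
6. Compare the lifetime distributions, and report the knockout's mean minus the parent's mean, with its uncertainty across repeats.

Putting the parent in the perfusion system would only introduce a difference of platform into a comparison that currently has none. Keep both strains on pads, and read a reproducible difference as a difference between the strains.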